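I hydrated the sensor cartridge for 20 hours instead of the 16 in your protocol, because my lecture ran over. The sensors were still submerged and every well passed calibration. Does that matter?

No, 20 hours is fine. The 16 hours is just a convenient overnight interval, and a few more won't harm the sensors. What matters is that they stayed submerged, and with every well passing calibration, you can use the data as normal. Just note the actual time in your lab book.

If your timetable is tight again, anything from overnight to about 24 hours is routine. Keep the cartridge at 37 °C in a humidified incubator without added CO2. Evaporation is the main risk with longer hydration, so if you expect a delay, wrap the edges in Parafilm and check the liquid level before loading the ports.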